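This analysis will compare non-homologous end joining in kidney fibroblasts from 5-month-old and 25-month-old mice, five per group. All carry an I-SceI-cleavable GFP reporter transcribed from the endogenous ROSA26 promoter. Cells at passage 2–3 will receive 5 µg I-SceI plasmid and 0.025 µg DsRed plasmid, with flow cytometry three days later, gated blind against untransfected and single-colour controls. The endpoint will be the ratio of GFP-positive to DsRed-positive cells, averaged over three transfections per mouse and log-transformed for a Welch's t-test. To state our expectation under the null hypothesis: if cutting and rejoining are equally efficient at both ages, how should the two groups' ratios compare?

The GFP-positive fraction depends on plasmid delivery, cutting, productive rejoining and expression of the repaired reporter. The DsRed-positive fraction tracks delivery, so dividing by it largely removes differences in transfectability. Equal repair should therefore give equal ratios unless age alters something that the two colours do not share.

One candidate is silencing of ROSA26 in old cells, which would hide repaired reporters without affecting plasmid-borne DsRed. To mimic a twofold decline, however, about half of the old cells would have to silence the locus or fall below the GFP gate. ROSA26 is an endogenous, broadly active locus, used because it maintains expression in adult tissues and resists the silencing that affects random transgenes. The endpoint also counts positive cells, so a modest change in brightness would move few of them across the gate. Silencing on the necessary scale is unlikely.

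A second candidate is that old cultures contain more slowly dividing, autofluorescent cells. Slower division preserves the DsRed plasmid, while higher background can obscure dim cells in either channel. A substantial bias would require markedly different growth or many positives lying near the thresholds. At passage 2–3, with a three-day assay and gates set against each culture's untransfected cells, these effects are likely to be secondary.

Under the null hypothesis, the young and old groups should have the same GFP/DsRed ratio apart from sampling variation. The expected difference in mean log ratio is zero, corresponding to an old-to-young ratio of geometric means of about one, with five mice per group as the units of analysis. The ratio within each group need not itself be one, because the DsRed plasmid is deliberately scarce and only some transfected cells complete productive repair.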